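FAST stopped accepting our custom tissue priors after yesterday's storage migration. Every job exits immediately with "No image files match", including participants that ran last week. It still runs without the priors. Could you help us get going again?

The path to your priors has almost certainly gone stale, either in the script or through a broken symlink. Work through these on a node where the jobs fail, using the account that runs them.

1. Add set -x to one job and read the three paths after -A. Look for an old mount point or an empty variable, and replace them with the new absolute paths.
2. Run ls -lL and fslinfo on each prior. If ls fails, repair the link, recopy the missing file, or ask IT to restore access, including execute permission on parent directories. If it only works on the login node or outside your container, the new storage needs mounting or binding there.
3. If ls works but fslinfo fails, check read permission and compare file sizes with the backup. Also look for an .img without its .hdr, or duplicate .nii and .nii.gz versions.
4. If all three open, check the matrix passed to -a and any step that prepares the priors, including its template path and FSLDIR.

To get running today, copy the priors from backup into a directory beside a T1 that FAST can read, and point -A there. Before releasing the batch, rerun one of last week's participants and confirm the volumes match. Avoid dropping the priors as a stopgap, because those results wouldn't be comparable.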